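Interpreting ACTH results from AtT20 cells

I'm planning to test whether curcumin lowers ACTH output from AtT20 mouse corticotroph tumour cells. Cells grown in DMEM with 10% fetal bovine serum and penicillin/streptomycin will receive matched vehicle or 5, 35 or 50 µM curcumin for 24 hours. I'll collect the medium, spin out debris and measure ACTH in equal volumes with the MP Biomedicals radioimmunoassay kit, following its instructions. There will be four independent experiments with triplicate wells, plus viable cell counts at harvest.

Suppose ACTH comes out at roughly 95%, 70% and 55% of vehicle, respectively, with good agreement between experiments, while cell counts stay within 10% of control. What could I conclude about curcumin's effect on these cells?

Let's start with what is in the tube: ACTH accumulated over 24 hours, along with medium and leftover curcumin. Could we get less ACTH simply from having fewer cells? We would need losses of about 30% and 45% at the two higher doses, and the counts are within 10%. Even allowing a full 10% loss, output per cell is roughly 78% and 61% of vehicle, so most of the drop remains.

Next we ask whether carried-over curcumin could fool the assay. It is coloured and fluorescent, but this assay counts gamma emission from iodine-125, which those properties do not affect. It would have to disturb antibody binding or precipitation. In a competitive radioimmunoassay, reduced tracer binding reads as more ACTH, the opposite of our result. Curcumin also degrades in medium, much of the remainder binds serum albumin, and the assay reagents dilute it further. An artefact large enough to remove 45% of the reading is therefore unlikely.

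We can conclude that curcumin lowers ACTH output from AtT20 cells in a concentration-dependent way over 24 hours, by about 30% at 35 µM and 45% at 50 µM, with little or no effect at 5 µM, and that reduced viable cell number does not explain it. Whether the cells make, process or release less hormone is a separate question, which cellular ACTH and Pomc mRNA measurements would help answer.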